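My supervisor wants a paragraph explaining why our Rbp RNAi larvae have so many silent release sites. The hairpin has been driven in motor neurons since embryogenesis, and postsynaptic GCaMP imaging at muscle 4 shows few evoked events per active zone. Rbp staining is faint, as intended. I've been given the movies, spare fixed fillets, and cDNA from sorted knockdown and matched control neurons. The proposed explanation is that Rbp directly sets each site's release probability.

What else would silence a site? Losing Unc-13A would, and sustained Rbp RNAi can deplete it almost as thoroughly as an unc-13 hairpin. I should be prepared for roughly half the normal unc-13 mRNA, with cac and Rim lower too. Faint Rbp staining, even with an off-target check, can't show that only Rbp changed.

Those three partners therefore become my main qPCR readouts. I'll raise each assay's per-cycle amplification factor to the power (control Ct − knockdown Ct), then normalize to the geometric mean of the same terms for αTub84B and EF1α. I need enough independent sorts to see a 30–50% loss. An interval that still allows a meaningful drop leaves the question open.

The spare fillets can go to Unc-13A staining, summed within each Brp punctum, and I'll cross unc-13 RNAi for a side-by-side comparison.

If partners are low, my paragraph will attribute the silent sites to a combined perturbation. Evidence for this coupling is narrow, so I'll request a non-overlapping hairpin to check it, and Unc-13A restoration to learn how much it matters.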